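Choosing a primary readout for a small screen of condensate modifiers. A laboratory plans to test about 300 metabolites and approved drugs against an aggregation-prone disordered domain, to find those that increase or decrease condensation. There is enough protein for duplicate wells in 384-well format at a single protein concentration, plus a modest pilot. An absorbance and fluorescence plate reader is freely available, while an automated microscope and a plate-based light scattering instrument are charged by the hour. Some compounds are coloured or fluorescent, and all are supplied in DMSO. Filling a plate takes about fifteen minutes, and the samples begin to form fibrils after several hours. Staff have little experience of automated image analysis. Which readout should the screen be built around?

Build the screen around turbidity on the free plate reader, and pay for microscopy only to check the pilot and confirm hits. Turbidity needs no label or image analysis, and a plate reads in minutes, well before fibrils form. Use 600 nm, where few of the compounds will absorb.

Use the pilot to find a protein concentration that gives about half the maximal signal on the rising part of the curve, so that both increases and decreases show. Work upward in twofold steps at matched final pH and look at the wells at equal ages. Some sticky domains can stall as tiny, nonfusing droplets and lose turbidity when concentrated, so a modest reading alone doesn't mean you are near the threshold, and past the peak an inhibitor might raise the signal. Yours may not do this, but check that halving the chosen concentration lowers the reading. Check tolerance to DMSO, and follow a time course to find a window where the signal changes slowly. Run controls that suppress and promote condensation, such as a salt shift and PEG, aiming for a Z′ of about 0.5 or better.

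Start with 30 to 40 µL per well, drugs at 10 to 20 µM and metabolites at 100 µM or more where soluble, with DMSO matched at 1% or less. Read the compounds in buffer before adding protein, which gives each well its own blank and flags colour and precipitation at no protein cost. Then add protein and read every five minutes for an hour. Compare wells at the same age, since fifteen minutes of filling could otherwise look like a compound effect. Scatter DMSO controls throughout, put duplicates on separate plates in reverse order, and don't spin once droplets have formed.

Take compounds that shift both duplicates by more than three standard deviations of the DMSO controls, and retest the best 20 or so as a dose series, reserving protein for this now. Inspect them by eye under the microscope, because turbidity can't distinguish droplets from aggregates and also varies with droplet size. Measuring protein left in the supernatant after a spin confirms whether the amount condensed has changed.

Imaging becomes the better primary readout if the pilot turbidity is too weak or noisy, if its rising range is too narrow, or if morphology is the main interest. Light scattering is better kept for small clusters near the threshold, since a few aggregates can dominate its signal.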